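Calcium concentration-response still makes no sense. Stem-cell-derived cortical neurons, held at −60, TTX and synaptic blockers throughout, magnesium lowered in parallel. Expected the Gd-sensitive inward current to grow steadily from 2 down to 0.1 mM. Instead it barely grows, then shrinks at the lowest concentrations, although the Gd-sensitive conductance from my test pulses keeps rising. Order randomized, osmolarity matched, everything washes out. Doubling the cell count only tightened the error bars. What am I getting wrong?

You're probably treating two opposing currents as one. Low divalents can also recruit a voltage-dependent outward current that gadolinium blocks. At −60 the currents cancel while their conductances add, and more cells can't remove that bias. The leak's own selectivity could also be changing.

Run steps from −100 to −20 at 2, 0.5 and 0.1 mM calcium, with and without gadolinium. Your existing pulses already give a rough reversal: holding potential minus current divided by conductance. A value well below 0 mV suggests contamination.

Build the final curve at −100, where the outward current should be minimal. Check at each concentration that Gd-sensitive current divided by voltage plateaus at the most negative steps. Scaling to −60 by driving force could err either way, since gadolinium isn't selective and the leak may not be ohmic.

If there's no plateau, try more negative steps, or cesium inside and 10 mM TEA outside. If those blockers make the curve at −60 monotonic, potassium probably explains it. If not, shift internal chloride, then try fixed magnesium.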